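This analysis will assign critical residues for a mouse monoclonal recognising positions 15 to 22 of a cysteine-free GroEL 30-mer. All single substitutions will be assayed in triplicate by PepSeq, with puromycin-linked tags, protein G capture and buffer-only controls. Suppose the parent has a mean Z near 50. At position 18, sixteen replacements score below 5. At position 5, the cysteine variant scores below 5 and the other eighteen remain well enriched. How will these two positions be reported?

The only failing variant at position 5 introduces cysteine. Under this protocol, that change can lower enrichment anywhere in a cysteine-free peptide, and buffer-only correction does not remove the loss.

We will compare cysteine with serine, alanine and wild type at five distant flanking positions, excluding it from contact calls if it consistently differs. A critical position will require at least 12 substitutions with mean Z below 5. Position 18 passes with or without cysteine and will be reported as critical. Position 5 will not be called a contact.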